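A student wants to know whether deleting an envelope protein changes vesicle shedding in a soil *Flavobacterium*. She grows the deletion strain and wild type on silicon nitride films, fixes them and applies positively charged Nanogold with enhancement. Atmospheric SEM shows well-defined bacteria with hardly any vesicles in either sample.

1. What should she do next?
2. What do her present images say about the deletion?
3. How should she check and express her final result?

**Answer 1.** She should counterstain the membranes before comparing strains. Working in a hood, she rinses with 0.15 M cacodylate and 2 mM calcium chloride, pH 7.4. Five treatments follow, each ending in water washes. They are buffered 2% osmium tetroxide with 1.5% potassium ferricyanide for 20 minutes, filtered 1% thiocarbohydrazide for 20 minutes, aqueous 2% osmium tetroxide for 30 minutes, 2% uranyl acetate overnight at 4 °C, and 0.4% lead citrate for 2 minutes. She then images in 10 mg/mL glucose.

**Answer 2.** They leave its effect on shedding unresolved. Gold can define a bacterium while giving tiny vesicles too little contrast, so heavy and light shedders may look alike. Loading the lipid with metal makes vesicles easier to see.

**Answer 3.** She should verify that a known overproducer shows vesicles, inspect stained medium for precipitates, and confirm budding by negative-stain TEM. She should give counts per cell and per 100 µm², noting that they cover only about 2–3 µm from the film and that an unknown share may still be missed.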